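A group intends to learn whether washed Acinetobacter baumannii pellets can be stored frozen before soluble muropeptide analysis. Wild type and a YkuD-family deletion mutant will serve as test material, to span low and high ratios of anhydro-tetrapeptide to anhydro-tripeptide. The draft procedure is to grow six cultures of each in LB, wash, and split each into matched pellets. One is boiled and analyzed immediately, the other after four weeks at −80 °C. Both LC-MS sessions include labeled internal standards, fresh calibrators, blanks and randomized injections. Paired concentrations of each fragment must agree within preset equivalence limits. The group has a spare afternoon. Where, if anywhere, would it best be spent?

The likeliest way for storage to alter these fragments is through enzymes that remain active until boiling. A carboxypeptidase can turn tetrapeptide into tripeptide, and the wall holds far more material than the soluble pool, so slight autolysis could add appreciably to either. Such reactions are negligible at −80 °C but could matter during freezing and warming. Those steps are part of the storage procedure being tested, however, and the immediately boiled partner provides the right reference. Any resulting change would be a valid finding.

A stable ratio could conceal equal losses of both fragments, but the criterion applies to each concentration separately. The two strains also cover complementary cases. Where tetrapeptide is scarce, a small absolute loss is a large fraction of it, and where it is abundant, slight conversion noticeably enlarges the tripeptide pool. The mutant serves only to supply different starting material, so complementation or further work on its mechanism would not improve the storage decision.

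Storage is tied to the second LC-MS session, and raw instrument response can easily drift by tens of percent in four weeks. Labeled internal standards and fresh calibrators should reduce that to a much smaller residual, while blanks and randomized injections cover carryover and drift within a run. Freezing the first extracts to run everything together would introduce another untested storage step. Washing may cause some leakage, but it precedes the split and affects both partners alike.

Differences between cultures are probably larger than the error in splitting one, and pairing removes most of that variation. Six pairs per strain is reasonable for a first equivalence test. If the scarcer fragment proves noisy, it will have difficulty meeting the preset limits, so imprecision is unlikely to produce false reassurance.

None of these concerns justifies extra bench work. The group should run the procedure as drafted and spend the afternoon on something else.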